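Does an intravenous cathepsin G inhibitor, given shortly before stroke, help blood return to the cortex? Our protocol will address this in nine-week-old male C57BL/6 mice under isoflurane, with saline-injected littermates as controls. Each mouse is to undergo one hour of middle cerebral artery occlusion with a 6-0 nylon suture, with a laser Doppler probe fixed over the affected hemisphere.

1. Blunt the suture with heat, dip it repeatedly in Chronolog collagen at 1 mg/ml, and let it air-dry. It should carry about 5 µg by weight. This matters most, because an uncoated suture lets saline controls recover to around 85% of baseline, leaving the inhibitor almost nothing to correct. Coated sutures leave them at about one third.
2. Schedule closer welfare checks, as the infarcts will be approximately twice as big.
3. Inject before inserting the suture, because pretreatment is the timing at which cathepsin G inhibition is known to improve reflow.
4. Require a Doppler drop to under 20% of baseline, so that only properly occluded mice are compared.
5. Remove the suture after 60 minutes and keep recording for another hour to capture the deficit.
6. Compare the inhibitor and saline groups, both operated on with coated sutures. Clotting is only the probable source of the poor flow, so describe a gain as better reflow and examine cerebral thrombi in both groups before calling it antithrombotic.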